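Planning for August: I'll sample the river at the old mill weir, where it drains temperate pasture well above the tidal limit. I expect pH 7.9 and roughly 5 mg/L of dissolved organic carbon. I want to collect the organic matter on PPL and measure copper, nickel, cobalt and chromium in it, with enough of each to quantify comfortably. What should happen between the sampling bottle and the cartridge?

The detail that matters is that this is fresh river water near pH 8. Loaded like that, it leaves much less metal on PPL than it would at pH 2. Acid should give me roughly twice the copper and nickel, four times the cobalt and tens of times the chromium, probably in part through better retention of organic ligands. Being gentle with the sample would cost me the signal I'm after.

I'll therefore filter to 0.7 µm, add trace-metal-grade HCl to pH 2, put 500 mL over 200 mg of sorbent and elute with about 1 mL of methanol. Even so, I should count on only a tenth or less of the total copper and cobalt.

I need extra water on the first trip for replicates at both pH values, so I can see each element's response. Each pH gets its own blanks, or I could mistake background chromium for a gain.

More metal won't tell me that the river's complexes came through intact. I'll load at pH 2 and head the column "metal extractable by PPL at pH 2".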